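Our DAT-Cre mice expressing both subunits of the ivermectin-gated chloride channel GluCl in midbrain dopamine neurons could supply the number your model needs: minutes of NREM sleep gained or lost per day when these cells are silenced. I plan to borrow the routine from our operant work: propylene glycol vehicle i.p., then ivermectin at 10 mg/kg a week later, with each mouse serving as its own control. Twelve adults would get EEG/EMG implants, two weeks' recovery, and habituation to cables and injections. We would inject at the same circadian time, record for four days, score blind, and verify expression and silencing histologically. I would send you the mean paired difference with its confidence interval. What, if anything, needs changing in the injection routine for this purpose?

I need the change in NREM sleep caused by silencing dopamine neurons, so I have to work out what else enters this paired difference. Recovery, habituation, matched circadian timing and blind scoring cover surgery, handling, time of day and observer bias. Propylene glycol should cancel if both injections contain the same amount.

The fixed order leaves room for drift between weeks, but ivermectin's action lasts for days, so reversing the order would risk contaminating the vehicle recording. I would keep vehicle first.

That leaves ivermectin itself. The routine works for operant experiments provided the drug alone does not appreciably alter task performance. Here it must leave spontaneous sleep unchanged around the clock, which normal lever pressing cannot establish. Ivermectin also acts on native GABA-A and glycine receptors, both involved in sleep control. P-glycoprotein limits brain entry, but 10 mg/kg is a substantial dose, and the method depends on some reaching the brain and lingering there.

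Could a mild effect matter? Shifting just two percent of the day into NREM adds about 29 minutes, without a mouse necessarily looking sedated. That could inflate, mask or even reverse a modest silencing effect. Using each mouse as its own control does not help, because drug exposure and silencing always arrive together. Histology can support silencing but cannot apportion the sleep change, and the confidence interval would simply surround the combined effect.

I do not know the size of the drug's own effect in these mice, so it needs measuring. I would keep the dose and schedule and add a similarly sized group of littermates without functional GluCl, given matching surgery and the same vehicle-then-ivermectin sequence alongside the others. That also accounts for shared order effects. The number for my model is the paired difference in GluCl mice minus the paired difference in these controls, with its confidence interval, for each recording day.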